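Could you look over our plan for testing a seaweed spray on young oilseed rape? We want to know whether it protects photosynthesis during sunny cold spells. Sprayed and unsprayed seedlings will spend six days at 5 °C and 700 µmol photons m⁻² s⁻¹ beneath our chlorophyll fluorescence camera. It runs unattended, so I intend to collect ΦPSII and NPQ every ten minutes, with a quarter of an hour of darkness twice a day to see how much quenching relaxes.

Begin with one measurement an hour. Each reading fires a saturating pulse, and although these contribute very little light, more frequent pulsing can substantially inhibit chilled Arabidopsis. If rape behaves similarly, you could end up testing whether seaweed protects against your camera. The evidence is preliminary and your species may have a different limit, so build in a check.

Step up the light, allow a day of acclimation, and record a warm day before cooling. Take Fo and Fm before each dawn. From the hourly readings, calculate ΦPSII = (Fm′ − F′)/Fm′ and NPQ = Fm/Fm′ − 1.

Drop the long dark periods, which may themselves cause stress. Instead, follow each reading with two dark minutes and a pulse for Fm″. The rapidly relaxing quenching is Fm/Fm′ − Fm/Fm″.

Keep extra sprayed and unsprayed seedlings in identical cold and light, away from the daytime flashes. Compare predawn Fv/Fm = (Fm − Fo)/Fm daily and ΦPSII once at the finish. If the hourly seedlings do worse than their counterparts, widen the interval before judging the spray.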